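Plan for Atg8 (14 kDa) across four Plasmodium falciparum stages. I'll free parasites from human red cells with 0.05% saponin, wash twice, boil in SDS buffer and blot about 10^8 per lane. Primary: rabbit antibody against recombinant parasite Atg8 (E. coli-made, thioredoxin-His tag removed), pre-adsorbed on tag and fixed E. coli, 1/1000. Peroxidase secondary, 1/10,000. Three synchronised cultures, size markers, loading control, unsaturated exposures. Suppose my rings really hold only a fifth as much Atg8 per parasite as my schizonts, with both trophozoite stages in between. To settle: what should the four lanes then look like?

I expect a band near 14 kDa that is faintest in rings, intermediate in the two trophozoite lanes and roughly five times the ring intensity in schizonts. Lipidated and free Atg8 may run together on an ordinary gel.

Could the polyclonal antibody be detecting something else? Residual globin runs nearby, at about 16 kDa, but saponin lysis and washing remove most host haemoglobin, and an antibody against bacterially made Atg8 has no particular reason to bind it. Mature red cells carry little of the human Atg8 relatives, and antibodies to the tag and E. coli have been adsorbed out. Most other cross-reacting proteins would separate by size. To hide a fivefold difference, one would have to both comigrate with Atg8 and rival its signal, which is unlikely here.

The rising pattern should therefore hold in all three cultures. Because I am loading equal parasite numbers, the loading control will probably also rise as the parasites grow, so I will use it to compare replicates within a stage and report Atg8 per parasite.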